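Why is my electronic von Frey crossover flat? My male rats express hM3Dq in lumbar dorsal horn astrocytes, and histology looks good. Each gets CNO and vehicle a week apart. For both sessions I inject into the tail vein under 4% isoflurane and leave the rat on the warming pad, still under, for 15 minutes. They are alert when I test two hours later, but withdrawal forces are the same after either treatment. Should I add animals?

Best answer: Flat data like these can arise when astrocytes are activated while the rat lies still. Touch and movement (Aβ input) during the first minutes appear to make nociceptive synapses strengthen. Without that input they tend to weaken, and thresholds stay near baseline even after waking. Neither extra rats nor an equally anesthetized vehicle session will recover an effect that was never induced.

Change the dosing first. Habituate the rats, give 3 mg/kg CNO intraperitoneally while they are awake, release them immediately, and record activity for at least 15 minutes. Keep an anesthetized arm with the same dose and route, and give CNO to control-vector rats in both conditions.

Test at 1.5, 4.5, 24 and 48 hours. For each condition, subtract the mean control-vector change from baseline from the mean hM3Dq change, then compare the two differences. Expect a drop only after awake dosing, fading by about two days.

The sensory explanation rests mainly on recordings. Your comparison will show whether anesthetized dosing matters, but cannot separate lost input from isoflurane's own actions.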